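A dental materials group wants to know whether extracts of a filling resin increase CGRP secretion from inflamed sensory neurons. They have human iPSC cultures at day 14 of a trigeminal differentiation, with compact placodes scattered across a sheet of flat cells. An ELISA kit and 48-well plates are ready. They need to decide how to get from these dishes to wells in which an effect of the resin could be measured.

Start from what produces the ELISA signal. Secreted CGRP is roughly the number of neurons, times the fraction that are peptidergic, times the release per peptidergic neuron.

Cutting out clean placodes seems to improve the first term, but it collapses the second. Fate is still unsettled at replating, and the flat cells appear to sustain the peptidergic program. Without them, RUNX1 rises and CGRP disappears, so any resin would look inert. Rat astrocytes can restore expression and basal secretion, but not the response to inflammatory soup. Never passaging preserves fate but causes overgrowth.

It follows that the culture must be replated with its flat cells included.

1. Around day 15, lift everything with Accutase and dissociate gently to single cells, watching digestion under the microscope.
2. Resuspend in medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
3. Seed on Matrigel, which together with forskolin limits apoptosis. Total cells per well equal 200,000 cells/cm² times growth area, so 0.95 cm² takes 190,000. Pilot neighboring densities for this format.
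4. Mature until at least day 55, avoiding untested sorting or antimitotics.
5. Co-stain for CGRP and a neuronal marker. Most neurons should be positive.
6. Measure CGRP after 24 hours of soup and divide by vehicle release, expecting roughly three- to fivefold. Match forskolin throughout, because it stimulates release.
7. Include 80 mM KCl for four hours as a positive control, and confirm suppression by 10 µM sumatriptan given one hour before and during stimulation.

The group can then compare soup with and without resin extract, remembering that an extract could act on either cell population. The fate signal is unidentified and the evidence is limited, so these controls should pass in their own line first.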